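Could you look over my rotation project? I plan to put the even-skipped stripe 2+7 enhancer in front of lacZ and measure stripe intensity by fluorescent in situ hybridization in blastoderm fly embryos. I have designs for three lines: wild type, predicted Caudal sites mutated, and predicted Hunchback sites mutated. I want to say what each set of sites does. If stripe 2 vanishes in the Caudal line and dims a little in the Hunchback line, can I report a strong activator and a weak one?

Add a fourth line with both sets of sites mutated. In reporters of this enhancer, the single mutants behave as you suppose, yet the double mutant brings stripe 2 back. The sequences at the Caudal sites prevent Hunchback from repressing, which is called counter-repression. While they are intact, removing Hunchback sites has little repression to relieve. Once they are mutated, Hunchback silences the stripe. Your three lines would miss that entirely.

Integrate all four constructs at the same genomic site, and measure stripe 2 separately from stripe 7, which survives the Caudal-site mutations. Then make two comparisons. Does mutating Hunchback sites restore stripe 2 in the Caudal-site mutant? Does it fail to raise stripe 2 in the otherwise intact enhancer? You need a yes to both, because removing an ordinary repressor's sites can also rescue expression.

Expect the restored stripe to reach farther anteriorly than normal. Credit the blocking to the sequences, since it isn't established that Caudal protein does it. Order the fourth construct with the others, and assign roles once you can read all four together.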